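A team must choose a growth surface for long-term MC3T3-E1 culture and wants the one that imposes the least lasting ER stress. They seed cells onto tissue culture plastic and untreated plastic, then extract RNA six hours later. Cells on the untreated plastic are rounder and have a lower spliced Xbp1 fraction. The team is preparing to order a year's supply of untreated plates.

**1. Do these data justify the order?**

No. Replating alone triggers splicing in this line, peaking near six hours and fading by 24. It tracks spreading, so rounder cells can score lower without any lasting benefit.

**2. Would trypsin-free passaging fix the comparison?**

No. Cells released with EDTA still spread and splice similarly.

**3. What should guide the purchase?**

Seed both surfaces together, wait at least 24 hours, and measure spliced/(spliced + unspliced) in subconfluent cultures. Confirm at about 48 hours that each has settled, then compare those resting values.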